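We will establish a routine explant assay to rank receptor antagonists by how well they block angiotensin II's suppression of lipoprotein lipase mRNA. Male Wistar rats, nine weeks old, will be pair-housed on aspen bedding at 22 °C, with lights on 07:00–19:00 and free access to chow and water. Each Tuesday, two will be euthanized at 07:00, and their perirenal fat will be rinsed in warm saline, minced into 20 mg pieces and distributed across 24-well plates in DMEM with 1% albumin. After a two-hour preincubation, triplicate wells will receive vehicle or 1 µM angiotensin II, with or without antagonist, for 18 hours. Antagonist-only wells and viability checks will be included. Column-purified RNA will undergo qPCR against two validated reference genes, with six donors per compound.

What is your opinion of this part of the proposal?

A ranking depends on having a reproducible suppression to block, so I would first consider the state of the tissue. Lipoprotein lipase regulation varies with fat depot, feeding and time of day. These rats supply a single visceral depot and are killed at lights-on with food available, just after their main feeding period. Does being fed make that fat responsive at that hour? General principles cannot say. The experimental evidence for this preparation, though limited, is that angiotensin II gives no detectable suppression in perirenal fat taken at lights-on, whereas it does in fat taken 6 or 12 hours later. The tissue's state at collection carries through overnight culture.

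Your controls would not identify that cause. Every well from a donor shares its collection time, and all six donors share 07:00. Viability, reference genes and antagonist-only wells could all look perfect. The agonist-only wells would simply match vehicle, suggesting bad peptide, with no responsive tissue alongside to show otherwise. Any ranking would then be mostly noise.

I would collect at 13:00, six hours after lights-on, with chow available until euthanasia because fasting also abolishes the response. Confirm in the first two donors that 1 µM angiotensin II lowers the transcript against vehicle before committing the compounds.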